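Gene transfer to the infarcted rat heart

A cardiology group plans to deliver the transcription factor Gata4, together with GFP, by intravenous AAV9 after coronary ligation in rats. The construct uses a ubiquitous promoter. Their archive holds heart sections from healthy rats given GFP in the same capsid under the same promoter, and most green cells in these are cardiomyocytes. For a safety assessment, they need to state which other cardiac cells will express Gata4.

Most investigators would begin by counting the archived sections. Those slides, however, describe a different cargo in an undamaged organ. Infarction changes the vessels through which the vector arrives, and a transcription factor can change the cells that receive it. Matching capsid and promoter controls for neither effect. In injured mouse brain, a reporter can misstate a cell type's share by more than tenfold. Whether the heart behaves similarly is uncertain, and the following pilot settles it for this construct.

Administer the Gata4 vector itself to ligated rats exactly as planned for treatment, with ligated and healthy GFP-only rats for comparison. Harvest at about three days, one week and the final time point. Stain GFP and Gata4 alongside markers of cardiomyocytes, endothelium, fibroblasts and macrophages, adding independent lineage tracing if cells might change identity. Record densities and proportions separately for infarct, border and remote myocardium. Finally, assay GFP-negative populations for vector genomes and vector-derived RNA, using primers that exclude native Gata4. Base the safety statement on the ligated rats that received Gata4.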